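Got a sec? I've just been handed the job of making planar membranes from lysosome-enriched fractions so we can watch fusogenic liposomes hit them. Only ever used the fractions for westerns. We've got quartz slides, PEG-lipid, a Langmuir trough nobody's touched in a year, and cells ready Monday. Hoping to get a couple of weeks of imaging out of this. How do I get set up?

I'd put a PEG-cushioned lipid monolayer on the quartz, then let fresh organelle membranes fuse onto it. Keep the fraction at 4 °C, even if you normally freeze it for westerns. Thawed endosomes can form membranes that bind particles but don't support fusion, and lysosomes might do likewise. Refrigerated endosomes can last up to two weeks, but lysosomes may not, so split off maintenance cultures before Monday's harvest for further small isolations.

1. Revive the trough now. Clean it with ethanol and ultrapure water, calibrate the sensor, and check that compressing bare water raises the pressure by less than about 0.3 mN/m.
2. Check your PEG-lipid. Covalent tethering needs a reactive end, usually a silane, whereas ordinary methoxy-PEG-lipid only provides a spacer.
3. Clean the quartz with hot detergent, rinse thoroughly and plasma-clean just before use.
4. Spread roughly 4:1 POPC to cholesterol with 3 mol% PEG-lipid from chloroform, with the slide submerged. Wait 10 to 15 minutes, compress to 32 mN/m and withdraw at a few millimeters per minute. Dry, curing silane versions at about 70 °C for 40 minutes.
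5. Isolate your fraction cold and without detergent, then remove the gradient medium. Add it to the monolayer in a flow cell, trying 0.05 to 0.5 mg/mL protein for one to two hours at room temperature. Rinse gently and never let air through.
6. Check a lightly dye-labeled membrane for uniformity and photobleaching recovery. Bright puncta without recovery suggest unfused organelles.
7. Image that day by TIRF at 10 to 20 frames per second, with liposomes dilute enough to resolve individually. About 1 mol% DiD reports lipid mixing, while a content dye tests pore opening. Compare pH 7.4 and 5, and include nonfusogenic liposomes.

Practice with plain liposomes first, and treat Monday as a pilot. Repeat a fusion control each session, and isolate again if it falls well below the fresh value. If the trough misbehaves, co-deposit the fraction with PEG-lipid liposomes on clean quartz, which is easier but dilutes the native membrane more. Check orientation with a luminal-domain LAMP1 antibody if your liposomes need that face. Finally, if you need frozen stocks, snap-freeze a small test aliquot in 250 mM sucrose, and bank more only if it matches unfrozen material in both membrane appearance and fusion.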